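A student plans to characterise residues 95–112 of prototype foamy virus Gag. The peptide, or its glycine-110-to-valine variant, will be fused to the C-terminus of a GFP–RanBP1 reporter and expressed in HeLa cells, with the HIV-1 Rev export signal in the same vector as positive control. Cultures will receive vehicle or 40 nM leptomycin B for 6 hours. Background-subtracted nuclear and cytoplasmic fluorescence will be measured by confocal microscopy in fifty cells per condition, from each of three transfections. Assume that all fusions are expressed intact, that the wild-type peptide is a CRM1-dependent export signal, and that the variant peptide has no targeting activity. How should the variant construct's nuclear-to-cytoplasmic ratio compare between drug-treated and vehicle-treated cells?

The variant peptide has no targeting activity, so the fusion will go wherever the rest of the reporter takes it. The question is therefore whether GFP–RanBP1 itself responds to leptomycin B.

Could the drug drive GFP into the nucleus? Leptomycin B blocks the export receptor CRM1, and GFP is not a CRM1 cargo, so GFP alone would stay spread through both compartments. RanBP1 is different. It shuttles through the nucleus and appears cytoplasmic because its own leucine-rich export signal, near the C-terminus, is recognised by CRM1. Nothing in the description says that this signal has been removed.

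In vehicle-treated cells, the variant fusion will therefore be exported efficiently despite its inactive peptide. Six hours in 40 nM leptomycin B is ample to block CRM1 while nuclear entry continues, so the fusion will accumulate in the nucleus. The wild-type and Rev fusions will do the same, and their responses cannot be credited to the attached peptides. To reveal the effect of the glycine-to-valine change, the student needs a reporter without its own export signal, such as GFP alone or export-defective RanBP1, with a no-peptide control.

With the reporter as described, the variant's nuclear-to-cytoplasmic ratio should be low with vehicle and clearly higher with leptomycin B, much like that of the wild-type construct.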